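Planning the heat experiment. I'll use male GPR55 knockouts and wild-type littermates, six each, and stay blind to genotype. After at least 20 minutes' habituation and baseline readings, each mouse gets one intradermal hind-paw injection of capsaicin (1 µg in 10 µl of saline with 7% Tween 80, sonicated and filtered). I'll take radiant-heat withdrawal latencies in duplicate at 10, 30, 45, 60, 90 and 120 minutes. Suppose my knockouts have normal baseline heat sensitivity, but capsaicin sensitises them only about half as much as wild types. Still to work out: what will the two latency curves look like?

Both curves should start at the same baseline, dip after capsaicin and climb back, with the knockout dip about half as deep. As a rough illustration, if baseline is 10 seconds and wild types fall to 4, knockouts should fall to about 7. The lowest readings and widest gap should come at 10 to 30 minutes. The curves should then converge, with both at or near baseline by around 90 to 120 minutes.

The shape follows from capsaicin activating TRPV1 and briefly sensitising the paw's heat nociceptors, an effect that fades as the drug clears. Halving the sensitisation halves the drop from baseline. Knockouts may look recovered sooner simply because a smaller drop disappears into the scatter earlier.

Could the needle and Tween sensitise the paw themselves? Perhaps slightly, but both genotypes get the same injection, and the effect should be small beside that of 1 µg capsaicin, so the separation should remain. I'll plot mean latency against time for each genotype, averaging duplicates so that each mouse counts once.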